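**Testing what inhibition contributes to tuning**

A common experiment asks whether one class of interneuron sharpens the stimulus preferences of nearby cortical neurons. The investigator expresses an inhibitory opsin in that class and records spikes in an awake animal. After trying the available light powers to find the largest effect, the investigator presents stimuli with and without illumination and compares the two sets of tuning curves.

The critical detail is the preliminary power search. Strong interneuron silencing can abolish sensory responses and leave cortex irreversibly bursty, so both sets of curves may describe an altered circuit. Instead, record a baseline before any illumination, raise brief pulses from dim levels, and keep the first intensity that clearly increases spontaneous firing. Judge suppression by firing, since brightness is an unreliable guide. The risk is unquantified and laboratories' results differ, so check that light-off rates, burstiness, and sensory responses still match baseline after calibration and at the end. A lasting shift makes a null inconclusive.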